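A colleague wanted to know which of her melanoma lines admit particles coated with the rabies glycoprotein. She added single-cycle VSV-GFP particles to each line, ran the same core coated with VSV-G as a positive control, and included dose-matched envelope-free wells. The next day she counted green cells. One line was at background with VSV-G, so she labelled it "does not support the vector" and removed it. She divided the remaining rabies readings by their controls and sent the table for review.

Most people would also drop that line first, but it may be blocked only at VSV-G-mediated entry. Look at its rabies wells. If they reproducibly exceed envelope-free background, the shared core works and the line belongs in the table, with specificity confirmed by a blocking antibody. If both envelopes fail, try a broadly active one that uses another receptor, and call the line unresolved until something infects it. Remove the division too, since tenfold poorer VSV-G entry inflates a score tenfold. Compare each stock with itself on one susceptible reference line.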